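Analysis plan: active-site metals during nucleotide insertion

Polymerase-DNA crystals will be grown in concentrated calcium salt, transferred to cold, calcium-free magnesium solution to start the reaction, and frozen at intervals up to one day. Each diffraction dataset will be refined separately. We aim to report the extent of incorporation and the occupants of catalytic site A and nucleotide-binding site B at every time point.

Site A will first be modeled as 0.7 calcium and 0.3 magnesium, because calcium can remain its majority occupant even after a day. That ratio is provisional, so we will vary it and check convergence. Occupancies will sum to no more than one, with B-factors matched to coordinating atoms, and anomalous maps will provide a check.

Site B and product will be refined independently, and neither will count as evidence that A has exchanged. Site B can exchange first, and product records earlier catalysis rather than the metal present at freezing.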